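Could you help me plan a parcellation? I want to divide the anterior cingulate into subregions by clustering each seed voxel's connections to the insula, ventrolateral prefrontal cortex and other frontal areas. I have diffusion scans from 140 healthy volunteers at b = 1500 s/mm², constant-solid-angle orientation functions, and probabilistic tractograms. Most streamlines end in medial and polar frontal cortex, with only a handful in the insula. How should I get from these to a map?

A quick clustering could draw borders where streamlines happen to escape, and miss an insula-connected subregion altogether. Lateral cingulate fibers cross large anterior–posterior bundles that can dominate the orientation functions and divert even probabilistic tracking. Repair the connection profiles first.

1. Confirm that lateral streamlines are scarce and that the intervening orientations point mainly front to back.
2. Mask that deep frontal white matter on a template, avoiding the poorly aligned gray–white boundary.
3. Align voxels and orientations across volunteers, and sample a few hundred shared directions.
4. Calculate the standard deviation across volunteers for each voxel and direction. Inside the mask in native space, use F′(v,d) = F(v,d) / SD(v,d), which favors weak but consistent orientations.
5. Repeat anatomically constrained tracking with identical settings. Check that routes match macaque tracing and that gains concentrate in the insula and ventrolateral cortex, since uniform gains suggest mere flattening.

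Then cluster both sets of profiles and report both maps. The correction lacks human ground truth and is untested with multi-tissue deconvolution, so check that your borders hold in each half of the sample.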